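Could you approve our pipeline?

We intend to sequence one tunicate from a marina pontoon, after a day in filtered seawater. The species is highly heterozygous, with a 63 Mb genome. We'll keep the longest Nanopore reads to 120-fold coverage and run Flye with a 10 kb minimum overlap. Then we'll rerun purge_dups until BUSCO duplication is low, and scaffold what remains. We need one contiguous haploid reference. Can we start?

The sequencing can start, but I'd revise the later stages, which all work on the output of a single assembly. When the input holds two disagreeing accounts of the same region, the graph divides, and the region comes out doubled and cut off from its neighbours. Removing a copy doesn't make the assembler reconsider those cuts.

For you, the two accounts are the maternal and paternal haplotypes. Repeated purging could make duplication look respectable while leaving contigs shorter than your reads could support.

Purge once and record N50 and BUSCO scores. If they're inadequate, align your reads with LAST and last-split to the assembly including its haplotigs, so that both alleles compete. Discard reads assigned to haplotigs, keep the others along with the unaligned ones, and run Flye from scratch. Filtered regions will drop to about 60-fold, so inspect the histogram and reset the cutoffs every round. Carry on until no haplotigs are reported.

This hasn't been benchmarked against scaffolding, so measure the gain against your once-purged draft. Save all the assemblies, reject any that lose appreciable completeness, and polish the one with the best tradeoff between contiguity and duplicated BUSCOs, whichever round produced it.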